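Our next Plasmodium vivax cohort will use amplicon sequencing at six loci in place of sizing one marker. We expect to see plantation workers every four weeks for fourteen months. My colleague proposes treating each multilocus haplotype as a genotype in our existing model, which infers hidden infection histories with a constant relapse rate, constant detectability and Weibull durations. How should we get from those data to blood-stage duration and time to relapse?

The usual route is to fit once and trust the richer genotypes, but that never tests whether the model can return a correct answer. On simulated vivax data from a single locus, it consistently underestimates both of your targets. It remains open whether the single locus, the likelihood or the sampler is responsible, so six loci could still leave you with infections that seem too short and relapses that seem too close together.

After fitting, build a few synthetic cohorts with six-locus haplotypes, your four-weekly visits, your detectability and the fitted Weibull shape k. Use your estimated mean d, with scale d/Γ(1+1/k). Then build a second set at roughly 3d, which is essential for learning whether persistent infections get shortened. Put both sets through the same pipeline, leaving the priors alone, and set each recovered duration and time to relapse beside its generating value.

Accurate recovery in both sets lets you give standard estimates and intervals. Sizeable misses on either side call for reporting poor identification, with no bound. If the misses are downward, state your results as probable lower bounds despite the extra loci.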